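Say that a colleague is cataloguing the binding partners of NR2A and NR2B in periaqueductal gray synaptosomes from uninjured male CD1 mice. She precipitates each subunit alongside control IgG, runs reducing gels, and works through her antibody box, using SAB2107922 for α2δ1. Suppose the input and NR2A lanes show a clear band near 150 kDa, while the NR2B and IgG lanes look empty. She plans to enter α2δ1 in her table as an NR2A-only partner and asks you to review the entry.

The usual approach is to trust any antibody that gives a good input band and to read an empty lane as no association. However, the input does not show that the antibody will register the protein in each precipitate. SAB2107922 recognizes internal residues 527–576 of α2δ1. In this preparation it detects the protein with NR2A but largely misses it with NR2B and NR1, although all three carry it. Her pattern is just what that shared association looks like with this reagent.

She should rerun every eluate, including the IgG control, and probe with Sigma C5105, which recognizes residues 1–15 at the α2 N terminus. A band near 150 kDa that exceeds the IgG signal counts as an association. For confirmation, she can use HPA008621 against the δ1 chain. Reduction separates δ1 from α2, so she should keep the lower part of the membrane and look there for a much smaller band.

Remove "NR2A-only" from the table, and fill in both columns from the N-terminal blot.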